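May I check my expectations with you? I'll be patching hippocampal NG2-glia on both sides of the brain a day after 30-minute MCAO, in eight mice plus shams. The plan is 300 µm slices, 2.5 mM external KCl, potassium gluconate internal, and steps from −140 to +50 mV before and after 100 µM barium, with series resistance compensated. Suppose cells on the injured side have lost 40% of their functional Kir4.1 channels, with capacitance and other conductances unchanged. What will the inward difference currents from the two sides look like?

Your difference current is whatever barium removes, so the first question is how faithfully that represents Kir4.1. At 100 µM, barium blocks Kir4.1 almost completely at strongly negative potentials, with weaker block as you depolarise. Incomplete block would remove the same fraction on both sides and leave their ratio intact. Barium also blocks other inward rectifiers and weakly affects some leak channels, but Kir4.1 dominates the inward potassium current of hippocampal NG2-glia. If an unchanged conductance supplied 10% of the control difference current, your 40% loss would appear as 36%. It would have to supply half to shrink the apparent loss to 20%, which is unlikely here.

Residual series resistance could also compress the difference, because larger currents suffer larger voltage errors. As a rough example, 500 pA through 4 MΩ left uncompensated costs 2 mV, against a driving force of about 40 mV at your most negative step. That would trim the apparent loss by only a percentage point or two.

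You should therefore see inward difference currents of much the same shape on both sides, with those on the injured side about 60% as large. With 2.5 mM potassium outside and a typical 130 to 140 mM inside, both should reverse near −100 to −105 mV after correction for the gluconate junction potential. The inward portion will thus be confined to your most negative steps and be largest at −140 mV, where, for illustration, −400 pA contralaterally would become about −240 pA. Inward slope conductance and current density should also fall by about 40%, since capacitance is unchanged, while the reversal potential of the difference current stays put. The shams will show whether the contralateral side is itself at baseline.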